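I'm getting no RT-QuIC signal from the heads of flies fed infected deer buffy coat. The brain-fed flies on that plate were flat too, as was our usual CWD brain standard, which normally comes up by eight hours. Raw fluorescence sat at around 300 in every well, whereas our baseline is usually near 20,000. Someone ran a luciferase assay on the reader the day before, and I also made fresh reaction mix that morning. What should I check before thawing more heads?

The reader is almost certainly still on the wrong settings after the luciferase run. A reading of 300 against your usual 20,000 means it is barely seeing thioflavin T (ThT), so this plate says nothing about your flies yet.

Compare the run file with your last good one. You want fluorescence mode, about 450 nm excitation and 480 nm emission, bottom reading, and your usual gain and focal height. Check that the filters or optic module were physically swapped back, and that shaking and temperature were right.

Then reread the failed plate if you still have it. If the baseline returns and the standard is high, the reaction worked, and you can salvage endpoint calls, though not lag times.

If it stays near 300, suspect missing or overdiluted ThT in the new mix. Read buffer alone, leftover mix, and buffer with fresh 10 µM ThT side by side. If only the fresh ThT reads well above buffer, remake the mix. Adding ThT to the failed wells may still reveal fibrils. If all three stay low, try another reader, as the lamp or light path may be at fault.

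Thaw more heads once a controls-only plate gives your normal baseline, flat negatives and a standard rising by eight hours. Save a protected copy of the protocol, and check the first read before walking away.

Even then, the buffy coat heads will probably stay flat, since infected blood can harm PrP flies without producing detectable seeding. Judge those samples by climbing decline and survival against uninfected buffy coat, with non-PrP flies as controls. That readout isn't validated, so confirm positives in donor material.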